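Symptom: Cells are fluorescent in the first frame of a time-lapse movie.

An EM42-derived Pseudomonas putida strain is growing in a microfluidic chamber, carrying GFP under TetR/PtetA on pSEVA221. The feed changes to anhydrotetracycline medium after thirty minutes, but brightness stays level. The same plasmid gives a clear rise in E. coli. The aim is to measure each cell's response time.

Most people first flush the tubing or raise the dose. Neither helps if expression is constitutive. This low-copy construct can be nearly fully active uninduced in this host, so anticipate about 1-fold induction.

Image never-exposed cells, cells induced off-chip for two hours, and empty-vector cells at identical settings. Subtract the empty-vector median from the others and divide induced by unexposed. If both are bright and the ratio approaches one, change the regulator before timing responses. Do verify your exact construct: evidence is sparse, and other Tet versions, some sharing this name, respond in P. putida.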